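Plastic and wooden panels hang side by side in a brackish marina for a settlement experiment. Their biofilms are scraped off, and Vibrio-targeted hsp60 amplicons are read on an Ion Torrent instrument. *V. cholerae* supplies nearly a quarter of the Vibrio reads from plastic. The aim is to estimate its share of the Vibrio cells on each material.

Vibrio species yield unequal numbers of hsp60 reads per cell. *V. cholerae* and *V. vulnificus* tend to yield extra, possibly through primer affinity and their copy on each chromosome. The plastic's figure may therefore be about double the truth.

With cell shares p and efficiencies e, read shares are r_i = e_i p_i / Σ(e_j p_j). Inverting gives p_i = (r_i/e_i) / Σ(r_j/e_j). Every species' efficiency enters, so halving is insufficient. Measure e as read share over cell share in an identically processed, even mixture of counted cells. Test uneven mixtures too, because even the direction has limited support.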